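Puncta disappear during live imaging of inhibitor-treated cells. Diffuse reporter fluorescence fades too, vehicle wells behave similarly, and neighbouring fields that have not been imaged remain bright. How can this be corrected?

This is almost certainly photobleaching, so the fix is to reduce the light each field receives. Fading of both puncta and diffuse signal, in vehicle wells too, and only where you have imaged, points to the illumination rather than the inhibitor.

I would make these changes, in this order:

- Cut excitation to about a quarter of its present level. Recover signal with 2 × 2 camera binning or, on a confocal, more gain and a pinhole of 1.5 to 2 Airy units.
- Take fewer frames. Every 5 to 10 minutes is usually enough for counting puncta over hours. To track individual puncta, use short bursts with frames a few seconds apart.
- Use one plane or three to five slices, with minimal averaging and no more zoom than you need.
- Remove stray exposure. Find cells in transmitted light, use hardware autofocus, and check that the light is off between frames.
- Use an imaging medium without phenol red and low in riboflavin, which lowers background and can improve GFP stability.

Test the new settings on vehicle cells by taking the experiment's full number of frames in quick succession. Aim to lose less than about 10% of whole-cell intensity. Then run the real time course and compare the last frame with a previously unimaged field in the same well. Similar brightness, puncta counts and morphology suggest the dose is acceptable. Blebbing, rounding or stalled vesicles mean it is still too high, and light stress can itself alter autophagy.

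If the signal is too dim at safe settings, move to a spinning disc or a more sensitive detector. Alternatively, image a fresh field at each time point, or fix parallel wells, if you don't need to follow the same cells.

Software bleach correction can handle mild fading, but cannot recover puncta lost in the noise. For the existing movies, use only the early frames and repeat anything quantitative.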